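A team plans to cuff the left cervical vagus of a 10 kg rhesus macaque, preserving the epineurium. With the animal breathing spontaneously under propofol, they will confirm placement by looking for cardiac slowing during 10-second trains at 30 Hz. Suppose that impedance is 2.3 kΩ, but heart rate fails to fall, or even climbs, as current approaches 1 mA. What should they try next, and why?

Model answer: The team has identified its target from the outside of an intact covering. Such a covering can contain pathways with opposing actions, and stimulation then gives their net effect. A missing or inverted response therefore need not mean too little current, and adding more may recruit more of the opponent.

In the rhesus neck, the opponent is the sympathetic trunk, which usually runs alongside the vagus and sometimes merges with it. Including it can cause tachycardia, though direct evidence is limited. Normal impedance says nothing about which nerves are enclosed. Moreover, even a good placement lowers heart rate only about 4%, so the team could reject a working cuff or overstimulate a misplaced one.

They should hold off raising the current and inspect about 3 cm of nerve under magnification, suspecting fusion if no trunk is visible. A distinct trunk is dissected away. A merged one is separated by delicately opening the shared epineurium, sparing fascicles. The cuff is then reseated with the trunk outside every coil.

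They should retest from 0.2 mA with 30-second trains and at least 30 seconds of rest, because breathing takes about 15 seconds to begin slowing. Success is a reproducible respiratory fall exceeding 20%, typically at 0.8–1.2 mA, with little cardiac change. Continued tachycardia calls for another search for enclosed sympathetic tissue.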